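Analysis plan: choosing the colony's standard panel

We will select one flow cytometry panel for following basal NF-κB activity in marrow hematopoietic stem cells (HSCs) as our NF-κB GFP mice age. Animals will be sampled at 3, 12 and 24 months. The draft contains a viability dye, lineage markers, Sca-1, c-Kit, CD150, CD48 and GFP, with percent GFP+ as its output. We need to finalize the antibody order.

The order will add IL-6R and TLR4, plus phospho-p65 for a separate fixed tube of stem and progenitor (LSK) cells. We will also sort fresh HSCs for Il6 mRNA. These readouts rise with age in one NF-κB GFP line whose GFP+ HSC percentage, measured separately, falls, so the draft panel could suggest the wrong direction. Because Il6 and the receptors have other regulators and LSK composition shifts, we will interpret all four jointly. Inducibility and replating assays will characterize the reporter without being cited as explaining any decline. Age comparisons will rest on the endogenous set.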